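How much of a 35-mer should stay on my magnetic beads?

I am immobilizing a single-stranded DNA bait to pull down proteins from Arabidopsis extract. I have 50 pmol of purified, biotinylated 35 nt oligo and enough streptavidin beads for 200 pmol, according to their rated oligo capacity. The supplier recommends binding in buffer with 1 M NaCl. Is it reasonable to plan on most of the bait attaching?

Yes, it is. Oligos this short are easily lost on SPRI beads, where capture depends on PEG and alcohol forcing DNA out of solution, and a 35-mer needs upwards of 50% isopropanol for good recovery. Your bait attaches through biotin and streptavidin, which needs no such precipitation, and you have fourfold spare capacity.

Follow the supplier's instructions. Wash the beads, rotate them with the oligo in the recommended buffer for about 15 minutes, then wash away anything unbound. You can expect most of the bait to attach.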